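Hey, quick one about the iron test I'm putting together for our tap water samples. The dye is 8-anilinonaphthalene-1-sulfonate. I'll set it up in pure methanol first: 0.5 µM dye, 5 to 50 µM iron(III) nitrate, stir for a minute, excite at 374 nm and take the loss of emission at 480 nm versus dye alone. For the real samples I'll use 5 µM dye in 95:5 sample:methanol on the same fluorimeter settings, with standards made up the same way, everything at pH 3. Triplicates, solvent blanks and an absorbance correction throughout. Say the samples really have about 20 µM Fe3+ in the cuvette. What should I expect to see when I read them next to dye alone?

Let's start with the solvent, because it does more here than carry the dye. ANS is a polarity probe. In methanol its quantum yield is roughly 0.2, but in water it is roughly 0.003, and the emission moves from around 480 nm to 520 nm or beyond. Five percent methanol does little to rescue it. We gain tenfold from using more dye, lose roughly sixtyfold in yield, and lose perhaps another twofold by reading off the peak. That leaves us around a tenth of the methanol signal or less before any iron arrives.

A good fluorimeter could still detect that, so we ask whether iron would remove a useful fraction. Water has already cut the excited lifetime to a few tenths of a nanosecond. Even at the diffusion limit, 20 µM iron would collisionally quench only about 0.01% of the emission. We would need ground-state binding or reaction instead. For a 10% drop through binding, we need an association constant of roughly 5,000 per molar, which is a lot to ask of a lone sulfonate competing with water. At pH 3 the iron is strongly hydrated and largely hydrolysed, so a response in methanol gives us little reason to expect one here.

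What about iron simply absorbing the excitation light? At this concentration we expect a few percent at most, and our correction removes it. Matched standards cannot restore a response that the solvent has taken away.

So we should expect dye alone and the 20 µM samples both to look faint and nearly identical, with no dependable iron-dependent drop and an almost flat aqueous calibration. That would not mean the iron is absent. We can confirm this quickly with blank, dye and iron-spiked dye spectra in 95:5 solvent, but for the tap water we should use ferrozine or phenanthroline after reduction, which gives total dissolved iron.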